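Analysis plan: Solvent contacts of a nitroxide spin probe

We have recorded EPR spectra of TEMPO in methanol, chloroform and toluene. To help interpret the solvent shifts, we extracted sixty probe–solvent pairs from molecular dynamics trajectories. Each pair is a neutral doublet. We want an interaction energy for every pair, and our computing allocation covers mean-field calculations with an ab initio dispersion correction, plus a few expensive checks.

The dispersion energy of such pairs barely depends on the reference determinant, so the choice of reference matters mainly through the Hartree–Fock term. We will therefore treat the two parts of HFLD separately.

Our primary quantity will be E_UHF(pair) − E_UHF(probe) − E_UHF(solvent) + E_disp, using counterpoise-corrected unrestricted Hartree–Fock energies. Quasi-restricted orbitals (QROs) will serve only for E_disp, which requires a restricted determinant.

Carrying QRO energies into the first three terms is unnecessary. UHF does about as well on average for small radicals and better for hydrated aromatic radical cations. Its poor reputation in MP2 does not apply to HFLD and will not influence our choice.

We will record ⟨S²⟩ for every pair and isolated probe. Only strong contamination will prompt additional QRO and restricted open-shell totals, with values above roughly 0.95, against the ideal 0.75, serving as an informal warning.

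An advantage for nitroxides specifically is not established. We will check one pair per solvent against DLPNO-CCSD(T), favoring any for which the references disagree.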